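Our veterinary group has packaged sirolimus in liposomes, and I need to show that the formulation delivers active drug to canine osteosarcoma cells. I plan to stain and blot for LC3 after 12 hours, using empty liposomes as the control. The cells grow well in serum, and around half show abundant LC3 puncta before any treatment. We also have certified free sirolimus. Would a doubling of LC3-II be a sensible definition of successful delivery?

Find out which way certified sirolimus moves LC3 in these cells before choosing any threshold. Use your intended dose and 12-hour exposure in at least three independent runs, with constant medium and subconfluent density. So many puncta at rest suggest brisk autophagy, and mTOR inhibition may then remove autophagosomes faster than it adds them. Successful delivery could fail your doubling rule. Support for this comes from one renal cancer line at a high dose, so your cells may still show a rise.

Test free drug, loaded liposomes and their respective vehicles, each with and without 40 µM chloroquine, and measure viability. Score 200 or more methanol-fixed cells per condition for the percentage with over 20 puncta, and normalize LC3-II to actin.

If free drug lowers both measures, call delivery successful when the liposomes give treated-to-vehicle ratios in the same range, chloroquine abolishes the decrease, and phospho-S6 relative to total S6 is lost without chloroquine. Repeat any run in which free drug fails or chloroquine alone causes no accumulation.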